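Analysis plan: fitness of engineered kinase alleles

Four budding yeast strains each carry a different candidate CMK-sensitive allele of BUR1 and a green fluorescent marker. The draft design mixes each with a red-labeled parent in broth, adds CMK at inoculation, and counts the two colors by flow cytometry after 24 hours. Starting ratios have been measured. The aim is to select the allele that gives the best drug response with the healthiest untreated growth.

Allele selection will rest on an agar spotting assay. The cytometer's final ratio sums growth over many generations, yet cells dosed once in broth can begin escaping inhibition after roughly one. A responsive allele could therefore appear neutral, even though it would block colony formation for days on drug plates.

Each unmixed strain, including the parent, will be adjusted to a common density, diluted in threefold steps down to single colonies, and spotted on YPD with either 10 µM CMK or 0.1% DMSO. After two to three days at 30°C, we will favor the allele combining vigorous growth on solvent with the greatest loss of growth on CMK. The parent must grow equally on both.

Rpb1 linker phosphorylation will be blotted at 0, 15, 60 and 90 minutes after adding 20 µM CMK, with 15 minutes as the test of inhibition. Any later competition will be short, with redosing every 20–30 minutes checked by immunoblot.

Experience elsewhere is inconsistent, so we will compare both formats for the chosen allele.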